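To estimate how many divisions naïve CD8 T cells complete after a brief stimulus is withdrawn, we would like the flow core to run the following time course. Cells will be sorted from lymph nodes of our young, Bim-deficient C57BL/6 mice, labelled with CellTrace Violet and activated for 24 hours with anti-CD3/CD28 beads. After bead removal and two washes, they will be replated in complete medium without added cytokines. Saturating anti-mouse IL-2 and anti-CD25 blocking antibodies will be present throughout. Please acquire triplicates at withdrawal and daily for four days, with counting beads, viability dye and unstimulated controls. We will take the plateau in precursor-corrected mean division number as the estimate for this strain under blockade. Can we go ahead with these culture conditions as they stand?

Your estimate depends on labelled cells remaining alive and resolvable until they stop dividing. Naïve CD8 cells generally take more than a day to complete their first division, so little dye dilution should precede withdrawal, and your sample at that point will show any that has. Cells lost with the beads or washes reduce the starting cohort, but that same sample gives you the baseline count.

Once replated, the cells could keep stimulating themselves with IL-2. The washes remove what has accumulated, production should fall quickly without the beads, and both ligand and CD25 face saturating antibody throughout. Signalling without CD25 needs roughly a hundredfold more IL-2, which makes it an unlikely escape route here. Any other signals the cells supply to each other are part of the condition you are measuring.

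The more serious possibility is that cells without cytokines die before finishing their divisions. Precursor correction accounts for doubling but not selective death, so this could create a false plateau in wild-type cultures. However, death after cytokine withdrawal depends largely on Bim, which your cells lack. They should persist after they stop dividing, and your counting beads and viability dye will show how well the precursor cohort is retained. Adding IL-7 or IL-15 for survival is therefore unnecessary and could itself alter the division number.

Surviving cells could still outrun the dye or the time course. CellTrace Violet typically resolves about seven divisions, whereas a 24-hour stimulus under IL-2 blockade should support only a few, ending within two or three days of withdrawal. Four daily samples should capture that plateau, and the unstimulated controls, also protected by Bim deficiency, will track the undivided peak. Bim deficiency may make the answer differ from wild type, but you have already limited the estimate to this strain under blockade.

Yes, go ahead with the culture conditions as they stand.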